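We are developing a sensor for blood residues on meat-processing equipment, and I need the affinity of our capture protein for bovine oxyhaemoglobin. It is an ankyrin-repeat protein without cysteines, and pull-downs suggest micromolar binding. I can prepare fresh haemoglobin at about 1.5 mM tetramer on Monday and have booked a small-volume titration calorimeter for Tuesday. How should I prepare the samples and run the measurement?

Most people would begin by dialysing both proteins overnight in plain buffer, leaving out reductants to keep the baseline quiet. With oxyhaemoglobin above about 1 mM tetramer, that can erase a real interaction even at 4 °C. Autoxidation produces superoxide and peroxide, which probably damage the binding surface. The first step below therefore matters most.

1. On Monday, add 70 μL of neat β-mercaptoethanol per litre of phosphate-buffered saline to give 1 mM. Dialyse both proteins overnight against an excess of this fresh buffer at 4 °C. Save the dialysate for dilutions and blanks.

2. On Tuesday, load the syringe with about 1.3 mM tetramer, equivalent to 5.2 mM haem. Make 2 μL injections into 130–200 μM capture protein at 25 °C.

3. Run a complete haemoglobin-into-dialysate titration and subtract it, because tetramers dissociate on dilution and give their own heat signal. Then fit the data. One capture protein per αβ dimer corresponds to a stoichiometry of 0.5.

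4. Cross-check by gel-filtering fresh proteins into the same buffer and promptly injecting 600–800 μM capture protein into 20–40 μM haemoglobin. Subtract a capture-protein-into-buffer blank. This can work without reductant and should give a roughly similar affinity, although limited solubility may prevent saturation.

5. If a trace matches its blank, review the handling first. Replace any sample that missed the reductant overnight, since late addition may not repair it. Test the haemoglobin with a known binder, because a normal visible spectrum says nothing about side chains.

6. Only then try another temperature, in case the binding enthalpy is near zero, and check any negative by pull-down or NMR.

The need for reductant rests on one receptor system, without direct measurement of oxidation. You can check it for bovine haemoglobin by comparing portions dialysed with and without protection. Do not assume that EDTA or another reductant will substitute.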